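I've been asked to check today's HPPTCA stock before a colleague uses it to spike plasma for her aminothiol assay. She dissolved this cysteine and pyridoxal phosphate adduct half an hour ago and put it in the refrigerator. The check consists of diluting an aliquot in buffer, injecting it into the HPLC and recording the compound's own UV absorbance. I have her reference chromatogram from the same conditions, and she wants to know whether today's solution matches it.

Is there any reason to wait before injecting? There would be if I were measuring the CMQT derivative, since leftover label captures HPPTCA slowly after acidification and that peak takes about five hours at room temperature to level off. Here I am reading native absorbance with no label in the vial, so standing would only let an unstable compound decay. I'll dilute, inject promptly and compare the traces as usual. The stock stays dark at 4 °C, and she should use it within four hours of dissolving it.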